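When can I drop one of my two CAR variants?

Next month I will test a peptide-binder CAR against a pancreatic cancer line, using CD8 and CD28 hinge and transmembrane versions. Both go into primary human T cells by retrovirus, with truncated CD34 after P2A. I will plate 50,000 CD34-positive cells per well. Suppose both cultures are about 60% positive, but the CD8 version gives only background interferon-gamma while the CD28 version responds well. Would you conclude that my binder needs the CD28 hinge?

Best answer: I would first find out whether the CD8 culture contains its CAR. Being 60% CD34-positive shows that it was transduced, and plating 50,000 marked cells cannot compensate if they hold hardly any receptor.

Your hypothetical pattern does occur in retrovirally transduced primary human T cells. One CD8-hinge peptide-binder CAR gives good CD34 staining from a P2A-linked vector, but little CAR protein and no significant interferon-gamma response. The same receptor is expressed and active with the cassette left off, so its hinge is capable of functioning. The CD28 version works in either form, which is why your responding construct would offer no assurance about its partner.

Here is what to do before normalizing:

1. Collect five million cells from each marked culture, at similar CD34 percentages, plus five million untransduced cells. Use the same vectors that you will use in the coculture.
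2. Lyse them and run equal protein in adjacent lanes for a western blot.
3. Probe with anti-CD3ζ at 0.2 µg/mL and check loading with GAPDH. The antibody recognizes the signaling domain, so you need no reagent for your binder.
4. Locate endogenous CD3ζ in the untransduced lane, then compare the CAR bands above it in the other two. These report total protein and do not demonstrate surface display.

If the bands are comparable, matching on CD34 is reasonable and you can go on to compare the designs.

If the CD8 CAR band is absent or much weaker, you have an expression failure. Its cause in the known case is unresolved: it could be an effect of the cassette, or a cloning error or rearrangement in that vector. You can act without settling that. Keep the CD8 design, express both receptors without P2A-CD34 so that the format is the same, confirm their protein, and let that comparison decide which variant stays.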